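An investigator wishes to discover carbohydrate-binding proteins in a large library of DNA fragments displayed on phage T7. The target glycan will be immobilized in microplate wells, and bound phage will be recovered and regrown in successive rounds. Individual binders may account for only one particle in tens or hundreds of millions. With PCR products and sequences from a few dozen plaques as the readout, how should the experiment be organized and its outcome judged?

The plaques on a plate reflect the composition of the pool after repeated capture and regrowth. Every round raises a binder's share by some factor, but a few dozen picks will reveal it only once that share is substantial.

This can take longer than the customary three or four rounds. On mucin, a fucose-binding clone requires six or more to rise from one in 10⁸ to about 10%, an average of no more than about 15-fold per round. At that steady pace it is only one in 2,000 after round four, and the selection seems to have failed. The reason for the slow rise is unknown. The figure comes from one lectin and one ligand, so each system needs its own check.

**Calibrate the protocol.** Prepare several dilutions of a known binder in insertless phage, including the lowest frequency that must be recovered. Pan them by the intended procedure, perform plaque PCR after each round, and note when the binder approaches 10%. If it never emerges, examine coating, washing and elution before proceeding.

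**Select the library.** With T7Select 10-3b, apply about 3,000 copies of each clone. The first binding step runs overnight at 4°C and subsequent ones for two hours at 37°C, with shaking at 100 rpm from the sixth round. Change blocker every two rounds between 3% BSA and 5% skim milk. After six washes with Tween-containing buffer and three without, elute for an hour at 37°C with the target's component monosaccharides or the polysaccharide itself. Amplify and repeat.

**Evaluate the clones.** Look for insert sizes that recur, and confirm them by sequencing. A few clones typically dominate, though whether others are lost is not established. Assay purified proteins, since neither enrichment nor the choice of eluant proves binding or specificity.

Neither early negative plaques nor a fast control justifies stopping short. Allow at least six rounds, adopt eight as the working schedule, and lengthen it when the control requires.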